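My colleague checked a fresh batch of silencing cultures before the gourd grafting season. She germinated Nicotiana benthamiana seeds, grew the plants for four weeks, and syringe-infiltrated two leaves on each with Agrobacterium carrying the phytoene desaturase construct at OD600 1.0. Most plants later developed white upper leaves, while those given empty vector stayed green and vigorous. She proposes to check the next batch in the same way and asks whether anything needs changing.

Her procedure can stay as it is. An OD600 of 1.0 becomes a concern when germinated seeds lie in Agrobacterium for many hours, where it can sharply reduce silencing and about 0.4 is a better starting point. Her plants first met the bacteria at four weeks old, through a syringe applied to the leaves, so there was no prolonged seed exposure. That is the use for which the customary density is intended, and her controls behaved properly. She should infiltrate at 1.0 again, keep the empty-vector plants, and score the new growth.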